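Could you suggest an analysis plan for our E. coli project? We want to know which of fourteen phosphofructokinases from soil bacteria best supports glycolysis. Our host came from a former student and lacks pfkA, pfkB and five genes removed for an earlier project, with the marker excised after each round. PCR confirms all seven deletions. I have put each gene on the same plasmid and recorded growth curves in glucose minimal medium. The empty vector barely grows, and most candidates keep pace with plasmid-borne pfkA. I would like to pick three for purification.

Most people would divide each growth rate by that of the pfkA control and take the top three. However, that control shares any defect the host acquired during seven rounds of editing. If something else limits growth, every adequate enzyme stops at the same rate, and your top three may be chosen by noise. PCR across the deletions cannot exclude this.

1. Trace the strain's history and obtain its unedited parent. Repeated marker excision can leave recombination sites that allow rearrangements. If editing is routine for you, start a replacement host now.

2. Grow replicates of the parent, the host with empty vector and the host with pfkA together in your glucose medium. Fit each rate, µ, as the slope of ln(OD) against time during exponential growth.

3. Calculate recovery = µ(host with pfkA)/µ(parent). This comparison matters most. If pfkA restores only a third or so of the parental rate and unrelated enzymes land there too, suspect the host. There is no firm cutoff, because plasmid burden and expression level also affect recovery.

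4. If recovery falls far short, delete only pfkA and pfkB in a healthy parent using Cas9. Maintain the new strain on a permissive carbon source such as glycerol, and cure the editing plasmids. Restoring one suspicious gene in the old strain may leave the real defect untouched.

5. Repeat the three controls. Better recovery shows that the old background was limiting, although it will not tell you why. Then retest all fourteen genes, since the earlier order is unreliable. If rates still bunch together, assay extracts to learn whether the enzymes are alike or growth is insensitive to their differences.

6. Choose your three from the new data, remembering that the order may change at another copy number.

If your present host recovers well and separates strong enzymes from weak ones, keep it.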